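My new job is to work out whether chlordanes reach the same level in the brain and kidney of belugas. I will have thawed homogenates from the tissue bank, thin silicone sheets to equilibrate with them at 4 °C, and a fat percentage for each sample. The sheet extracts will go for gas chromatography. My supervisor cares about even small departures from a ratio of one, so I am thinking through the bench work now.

Absorbed fat will inflate my concentrations, and the percentages won't tell me how much: sheets gain about half as much in brain as in kidney, although brain is fattier. I need every sheet's dry weight before and after exposure. With triplicates and blanks, I'll check that the gain clears weighing noise and matches extractable lipid. Then I'll divide blank-corrected amount by initial mass times (1 + Kf), where K is the lipid/silicone partition coefficient and f the fractional gain. Individual gains seem the best bet, so I'll start there.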